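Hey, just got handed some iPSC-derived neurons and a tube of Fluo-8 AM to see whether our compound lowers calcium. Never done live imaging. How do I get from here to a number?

Compare each well's fluorescence before and after compound against vehicle wells, practicing on spare cells first.

Make a 2 mM stock in dry DMSO. Load at 2 µM with 0.02% Pluronic in HEPES-buffered saline containing calcium and glucose for 30 minutes, dark, at room temperature. Wash gently, as neurons lift easily, and wait 20 minutes.

Using FITC settings, dim light and fixed exposure, record two frames per second: two minutes of baseline, five with compound or vehicle, then 50 mM KCl, which should brighten healthy neurons.

In Fiji, outline cell bodies, subtract background and calculate (F − F0)/F0, where F0 is mean baseline. Your number is the treatment average minus vehicle, using at least three wells each across three cultures. Compare KCl peaks too, since decreases from dim resting levels are hard to detect.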